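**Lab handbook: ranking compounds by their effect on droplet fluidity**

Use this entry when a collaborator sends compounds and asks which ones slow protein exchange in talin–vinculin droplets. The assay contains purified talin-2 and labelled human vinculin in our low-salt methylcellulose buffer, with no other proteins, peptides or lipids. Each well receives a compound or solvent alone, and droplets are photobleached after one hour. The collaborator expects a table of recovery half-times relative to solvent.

1. Take full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q. Both head–tail contacts must be disrupted for it to condense closed talin-2 in this buffer.
2. Reject tubes marked "active" that carry only N773A/E775A. The remaining contact will leave you essentially nothing to bleach.
3. Do not substitute D1, because this fragment binds talin without making droplets.
4. Confirm fusing droplets in solvent wells before spending compounds, since every ranking depends on that baseline. If the wells are clear, check the construct before adding methylcellulose.
5. Bleach at matched ages, because maturation also slows recovery.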